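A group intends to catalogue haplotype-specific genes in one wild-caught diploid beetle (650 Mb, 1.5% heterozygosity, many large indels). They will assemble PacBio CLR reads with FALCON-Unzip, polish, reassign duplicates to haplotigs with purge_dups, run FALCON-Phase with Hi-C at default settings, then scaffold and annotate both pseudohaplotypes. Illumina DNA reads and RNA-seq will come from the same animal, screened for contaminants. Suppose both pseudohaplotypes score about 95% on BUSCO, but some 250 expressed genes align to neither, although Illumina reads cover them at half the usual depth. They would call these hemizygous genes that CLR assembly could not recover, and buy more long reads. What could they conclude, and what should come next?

Half-depth Illumina coverage and expression in the same beetle make these genes credible single-copy sequences. Differences between individuals are ruled out, and screened contaminants would be unlikely to sit consistently at that depth. If the animal is male, some could be X- or Y-linked, but that would not explain their absence from both outputs. BUSCO offers little reassurance, since conserved genes are a poor sample of those present on only one haplotype.

The doubtful step is treating the two pseudohaplotypes as equivalent to everything that was assembled. FALCON-Unzip produces primary contigs and haplotigs, and purge_dups moves more sequence into the haplotig pool. FALCON-Phase then builds its outputs along the primary contigs, using the haplotigs it can place against them. Those that align poorly or ambiguously, or are filtered out, can be left out of both. Where no haplotig is placed, both outputs carry the primary sequence, so BUSCO stays high.

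With 1.5% heterozygosity and many large indels, the haplotigs hardest to place may well be the ones carrying haplotype-specific genes. Purging can also remove unique sequence attached to a mostly duplicated contig. Your 250 genes could therefore have been assembled perfectly well and then discarded, in which case more reads might meet the same fate. For now, you could call them candidate hemizygous genes missing from the final assemblies, but you could not blame CLR.

Hold the purchase and align the 250 transcripts to the files you already have: the original Unzip primaries and haplotigs, the purged sequence, and the raw long reads. If the genes are in the contigs, recover those contigs, place them using flanking sequence and Hi-C where possible, and annotate the unplaced ones too, since the catalogue would otherwise omit the very genes you want. If they are well covered in the raw reads only, reassemble those regions from the existing data. Buy more long reads only if a substantial set is scarce or absent even there.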